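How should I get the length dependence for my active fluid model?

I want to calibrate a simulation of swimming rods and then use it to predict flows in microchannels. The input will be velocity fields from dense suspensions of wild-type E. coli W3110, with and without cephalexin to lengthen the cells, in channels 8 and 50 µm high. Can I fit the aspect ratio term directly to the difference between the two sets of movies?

Only if both sets show dispersed cells. Experience at the bench is that cephalexin can make wild-type W3110 clump much more. Your fit would absorb that stickiness into the aspect ratio term and pass it on to every prediction. Collect the calibration data this way.

1. Start with W3110 Δflu for both lengths. It lacks Antigen 43, the adhesin behind ordinary clumping in this strain. Untreated, it resembles the parent in collective motion and chemotaxis. It has worked for elongation experiments, although its clumping under the drug has not been compared directly with the parent's, and the extra stickiness may have another source.

2. Grow it in tryptone broth at 34 °C to an OD600 of 0.7. Give one culture 0.01% cephalexin 1 h before harvest, which takes mean length from about 2 to 4 µm.

3. Wash both cultures identically and bring them to the highest volume fraction you will model. Equal cell counts would give the long cells about twice the volume fraction.

4. Watch both under the microscope for as long as a recording session lasts. Count clusters that remain stuck together and ignore passing swirls. This step matters most, because cells can swim normally in a suspension that contains clumps.

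5. If clumps persist in the mutant, try removing debris or elongating without the drug, then recheck dispersal and swimming.

6. Record the two lengths at matched volume fractions in each channel height.

For W3110 Δflu at these sizes, collective motion builds more slowly with volume fraction for the longer cells in channels 30 to 50 µm high. At 8 µm, the difference disappears. Weaker flow from dispersed long cells in your deep channel is therefore something the model should reproduce. Much longer filaments would need their own calibration.

You can keep the parent if both of its suspensions pass step 4. Otherwise, fit the length term to dispersed Δflu data.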